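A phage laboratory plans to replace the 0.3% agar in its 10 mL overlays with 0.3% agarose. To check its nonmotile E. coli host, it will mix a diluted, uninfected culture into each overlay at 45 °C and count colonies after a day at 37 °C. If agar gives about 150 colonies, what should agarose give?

Model answer: One gel is being exchanged for a stronger one at the same percentage. That can matter when something must travel through the gel to produce a visible signal. Agarose can halve the width of phage plaques and lower their number, probably because it hinders phage moving between cells.

Here, however, the culture is uninfected and the objects counted are colonies. Each grows where a cell was trapped, fed by small nutrient molecules that pass readily through either gel. No phage has to spread for a colony to appear. Expect about 150 colonies in agarose too, within ordinary counting error, and calculate the viable count as usual.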